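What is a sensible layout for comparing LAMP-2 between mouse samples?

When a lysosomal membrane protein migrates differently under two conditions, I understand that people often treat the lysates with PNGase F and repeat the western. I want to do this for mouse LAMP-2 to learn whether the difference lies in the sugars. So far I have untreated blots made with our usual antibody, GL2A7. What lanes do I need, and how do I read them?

Best answer: Before digesting anything, get an antibody shown to recognize deglycosylated mouse LAMP-2. An isoform-appropriate antibody against the unglycosylated cytoplasmic tail is a sensible place to start. With GL2A7, your default expectation should be that the signal disappears after PNGase F, with no core band replacing it. Support for this is thin and mixed, so compare the two antibodies yourself.

1. Prepare a digest and a mock for each condition, keeping denaturation and incubation the same.
2. Run these four lanes on replicate blots, one for each LAMP-2 antibody.
3. Probe the same reactions for LAMP-1 with C54H11 as a digestion control.
4. Look for the LAMP-2 product at approximately 40-50 kDa.

Bands that start apart and finish together indicate different N-glycosylation.

An empty GL2A7 digest lane, with a healthy mock and strong, shifted LAMP-1, suggests that the epitope was lost. Your second antibody settles whether the protein survived. An empty mock lane points toward proteolysis or a handling error. Never treat disappearance alone as proof that digestion went to completion.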